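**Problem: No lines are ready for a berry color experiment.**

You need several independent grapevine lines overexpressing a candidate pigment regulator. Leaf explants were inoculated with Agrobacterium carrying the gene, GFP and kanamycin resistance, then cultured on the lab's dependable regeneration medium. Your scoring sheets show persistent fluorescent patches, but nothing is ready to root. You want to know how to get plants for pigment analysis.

Regeneration of untransformed tissue can greatly overpredict recovery of transgenic shoots. Infected cells under selection may need different hormones, for reasons still unknown. Raising the usual auxin may achieve nothing when a related one would work, so test this before blaming your gene or intensifying infection.

**Remedy**

1. Retain your best basal medium and explant type. Start with an OD600 of 0.8 and 72 hours of co-cultivation, looking for lasting fluorescence with little necrosis.
2. **Change which auxin you use as well as its dose.** Test indole-3-acetic acid (IAA) and your current auxin at 0.1–0.5 mg/L in steps of 0.1, against benzyladenine (BA) at 1.5, 2.0, 2.5 and 3.0 mg/L. With few leaves, prioritize 2.5 mg/L BA plus 0.4 mg/L IAA, adjacent doses and a small original-medium control.
3. Allow 3/p explants per treatment for a 95% chance of a shoot at success rate p, or 150 at 2%. Divide them among at least four plates and several infection batches.
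4. **Hold each combination from preculture until shoots form.** After co-cultivation, wash with timentin and use 150 mg/L timentin plus 50 mg/L kanamycin, transferring fortnightly. Check that selection suppresses uninoculated tissue.
5. Try two weeks of darkness and about four of light. Rank media by independent GFP-positive shoots per inoculated explant.
6. Elongate stunted buds on the explant for about five weeks in darkness. Root under selection with 0.05 mg/L naphthaleneacetic acid.
7. Require a positive transgene PCR, a negative vir PCR and Southern confirmation before measuring pigment. Count these plants separately from buds.

Most shoots may never become plants, so budget at least 50 explants per line, and probably many more. The evidence comes from one cultivar and supports IAA better than any exact dose, so rescreen each genotype. If your usual medium does deliver transgenic shoots, the screen is unnecessary.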